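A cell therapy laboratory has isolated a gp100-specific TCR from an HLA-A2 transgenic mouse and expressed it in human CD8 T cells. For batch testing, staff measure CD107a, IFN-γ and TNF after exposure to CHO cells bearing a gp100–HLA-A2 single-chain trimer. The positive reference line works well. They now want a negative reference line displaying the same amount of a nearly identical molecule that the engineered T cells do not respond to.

Question 1: Which construct should they try first?

Answer: They should make the gp100 trimer with glutamate replacing valine at mature heavy-chain position 152. V152E can extinguish responses that survive other helix substitutions, and it works against more than one specificity without necessarily sacrificing expression or CD8 function.

Question 2: Why is K66A a weaker bet, given that it disrupts many A2-restricted TCRs?

Answer: Its reputation comes from other peptide–receptor pairs, and partial disruption is too little for sensitive T cells. It may also reduce the amount of trimer displayed, possibly by loosening peptide binding despite the linker. The reference would then be neither negative nor matched.

Question 3: What would qualify the new line for use?

Answer: V152E is supported only for two antiviral specificities, so this mouse-derived receptor must be tested directly. Staff should screen transient transfectants in a three-hour coculture, ideally beside other helix mutants, and require all three markers to reach untransfected background. That result must then hold in stable clones whose HLA-A2 staining is high and matches the positive reference.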